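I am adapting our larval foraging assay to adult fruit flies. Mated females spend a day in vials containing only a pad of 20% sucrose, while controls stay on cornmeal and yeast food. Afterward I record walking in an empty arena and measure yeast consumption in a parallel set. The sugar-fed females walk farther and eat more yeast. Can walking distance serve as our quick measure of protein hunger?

The usual way to validate such a measure is to show that it rises along with yeast intake, but two behaviors can rise together for different reasons. Larvae kept on 20% sucrose for 90 minutes want yeast, yet they also drink about double the normal amount, and their crawling settles after a drink containing no protein. Whether that applies to adults after a day is uncertain, so test it directly.

Split your sugar-fed females. Leave half on sucrose and give half plain water on a damp pad for 15 minutes, then record both alongside fed controls, with identical handling. Measure drinking in parallel flies. The interval is borrowed from larvae, so extend it if the watered flies still drink more than controls.

If water brings walking back to baseline, distance is probably reporting water balance and is a poor measure of protein hunger. If an excess remains, see whether returning protein removes it. Put yeast consumption through its own rescues, and keep it as your appetite measure meanwhile.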